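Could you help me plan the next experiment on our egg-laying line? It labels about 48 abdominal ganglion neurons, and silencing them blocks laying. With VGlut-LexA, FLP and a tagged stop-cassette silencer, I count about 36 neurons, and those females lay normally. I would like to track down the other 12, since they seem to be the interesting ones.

Hold off on hunting for twelve cells. Your intersection is a different genotype and may label many neurons outside the counted 48, so far more than twelve parent cells could have escaped silencing.

First, perform VGlut in situ hybridisation in the parent and count reporter-positive cells with and without signal in each female. To see which cells the silencer misses, add a distinguishable direct parent reporter to the intersection flies and count parent-labelled cells lacking the silencer's tag. Until then, report both counts separately with genotype, spread and sample size, claiming neither "75% glutamatergic" nor a remainder.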